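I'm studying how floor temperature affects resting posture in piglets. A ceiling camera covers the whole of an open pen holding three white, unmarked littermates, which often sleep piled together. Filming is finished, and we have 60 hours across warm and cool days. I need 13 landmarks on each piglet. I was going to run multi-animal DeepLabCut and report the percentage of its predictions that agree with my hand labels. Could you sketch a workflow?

That percentage could look excellent while many points in the piles are missing. Multi-animal mode drops points and swaps identities during contact, and a score based on its predictions never counts what it dropped. Labeling more frames is unlikely to fix this.

I would produce the final poses in single-animal mode, which predicts every named point, with separate names for each piglet. This requires visible identities, so you'll first need to add them to the footage.

1. Run a multi-animal tracker with about six points per piglet. Tracking just two can fail.
2. Correct its identity swaps, then draw two points on each piglet in that individual's color. Markers that are right roughly three-quarters of the time may be enough. Use the marked videos for both training and prediction.
3. Start a new project with `multianimal=False` and 39 parts, one per piglet and landmark, such as `magenta_snout`, `lime_snout` and `blue_snout`. This is the change that recovers the points. Join parts only within a piglet.
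4. Label all three by their markers, including many piles. Work in increments of about 200 frames until held-out accuracy stops rising.
5. Evaluate on hand-labeled piled and spread-out scenes withheld from training. A hit needs the right piglet, the right landmark and an error small enough for your posture measures. Report hits over all ground-truth points and hits over predicted points, but choose your model by the former.
6. Keep separate totals for misplaced points, mistaken landmarks and mistaken piglets, as the first two can grow. Review abrupt jumps and unrealistic body lengths.
7. Exclude periods when a piglet is out of the pen, because the model will place it anyway.

Gains can be large in difficult piles and slight elsewhere. Experience with this approach is limited and mostly in mice, so score your original plan on the same scenes before processing all 60 hours.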